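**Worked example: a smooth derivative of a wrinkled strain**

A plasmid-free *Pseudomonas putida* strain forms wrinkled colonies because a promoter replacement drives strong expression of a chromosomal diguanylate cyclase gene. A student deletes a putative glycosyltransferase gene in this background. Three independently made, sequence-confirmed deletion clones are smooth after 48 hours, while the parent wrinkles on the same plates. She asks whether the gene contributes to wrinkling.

Begin by identifying the source of the extra c-di-GMP. When it is rup4959 on a pBBR1 plasmid, smoothness has a competing explanation, since limited evidence suggests that electroporation can rearrange that construct. Such experiments call for delivery by mating, inspection of the recovered plasmid, and curing and reintroduction before a mutation is blamed.

Here the cyclase gene lies on the chromosome, and every clone inherited it from the wrinkled parent. No cyclase plasmid was delivered, so there is none to damage or cure. The ordinary reading applies: agreement among independent deletions is good evidence that the glycosyltransferase contributes to wrinkling.

The student should proceed to routine complementation. She introduces an intact copy of the deleted gene, for which electroporation is suitable, and prepares empty-vector controls of both mutant and parent. She then grows them side by side at 30°C and examines them at 48 hours. Wrinkling restored by the gene, but not by the vector, supports the assignment. Failure to restore it should prompt a check of expression and of effects on neighboring genes.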